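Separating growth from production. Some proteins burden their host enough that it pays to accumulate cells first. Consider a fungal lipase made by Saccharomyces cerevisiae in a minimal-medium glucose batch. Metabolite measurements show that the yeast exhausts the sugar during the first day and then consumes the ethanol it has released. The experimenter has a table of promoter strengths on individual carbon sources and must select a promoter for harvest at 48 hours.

A promoter's output depends on the culture's history as well as its current carbon source. ADH2 excels in ethanol-grown cells, yet can be some thirty times weaker after the diauxic shift in minimal medium. The table therefore cannot settle the choice. Instead, record GFP time courses in the intended batch, and select for little early expression and high absolute expression during production. Begin with SSA1 for a 48-hour harvest or HXT7 for 24 hours, using ADH2 for comparison. Because the preference for SSA1 rests on sparse fluorescence data, confirm it by measuring lipase yield.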